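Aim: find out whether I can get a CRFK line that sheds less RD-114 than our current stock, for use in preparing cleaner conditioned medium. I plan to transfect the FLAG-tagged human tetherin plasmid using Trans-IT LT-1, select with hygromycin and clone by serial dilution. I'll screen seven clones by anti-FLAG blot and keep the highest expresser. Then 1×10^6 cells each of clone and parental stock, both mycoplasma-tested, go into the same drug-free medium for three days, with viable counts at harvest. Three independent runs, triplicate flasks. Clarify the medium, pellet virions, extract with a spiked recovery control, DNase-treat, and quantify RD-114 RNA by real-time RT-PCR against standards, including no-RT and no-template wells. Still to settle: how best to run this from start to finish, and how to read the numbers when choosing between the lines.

Tetherin holds budding enveloped particles at the cell surface, so a strong expresser should release less RD-114. A clone might also shed less simply by growing more slowly, but the harvest counts will reveal that. Other clonal quirks would matter for proving mechanism, whereas I only need a cleaner line.

I'll establish the hygromycin dose by kill curve, select, clone, blot and bank the best expresser. Both lines will then be cultured in equal volumes and processed side by side. Because the cells carry RD-114 provirus, no-RT wells must be negative or far below the samples. No-template wells should be negative, and samples within the standard range.

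I'll correct for spike recovery, express copies per millilitre and per viable cell, and average the triplicates to obtain three independent clone-to-parent ratios. These measure particle-associated RNA, and some residual shedding is likely.

If both measures are consistently lower, well beyond run-to-run scatter, and growth is comparable, I'll use the clone for conditioned medium.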